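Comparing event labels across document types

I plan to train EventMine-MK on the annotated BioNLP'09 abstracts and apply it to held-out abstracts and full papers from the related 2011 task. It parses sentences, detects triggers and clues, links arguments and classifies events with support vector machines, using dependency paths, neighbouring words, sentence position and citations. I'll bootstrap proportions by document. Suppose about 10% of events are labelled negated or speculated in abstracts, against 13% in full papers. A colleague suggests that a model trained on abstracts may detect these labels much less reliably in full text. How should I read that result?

Let's follow one event through the system. Its sentence is parsed, its trigger and arguments are found, and the classifier looks for a clue such as "not", "failed to" or "may" nearby or along a dependency path. Almost everything it encounters is inside that sentence, and authors negate and hedge with much the same words in abstracts and full text. Sentence position and citations do change, but they should say more about whether a statement is background knowledge than whether it is negated or speculated.

Now we put our event in a longer sentence or a figure legend, where the parser may lose the link to its clue. That probably happens somewhat more often in full papers, but it usually leaves the event unlabelled, which lowers the 13% and hides part of the gap. To create the gap, we need extra false labels on about three of every hundred events. If roughly a third of the abstract labels were false, the false-positive rate would have to double, with no offsetting loss of recall. That is possible, but a lot to ask when the clues and subject matter are so similar.

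We should also ask where our event came from. The 2011 GENIA task has only a handful of full papers, so one heavily hedged paper could move the total. Our bootstrap covers this approximately, provided we resample whole papers and keep their sections together.

We can therefore read the result as a modestly higher share of negated or speculated labels in these full papers, about three percentage points, held as firmly as the bootstrap interval allows. A severe failure to transfer is an unlikely explanation, and missed clues would tend to understate the difference. We should report the figures as proportions among automatically extracted events, and the 2011 development annotations let us quote precision and recall for each document type alongside them.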